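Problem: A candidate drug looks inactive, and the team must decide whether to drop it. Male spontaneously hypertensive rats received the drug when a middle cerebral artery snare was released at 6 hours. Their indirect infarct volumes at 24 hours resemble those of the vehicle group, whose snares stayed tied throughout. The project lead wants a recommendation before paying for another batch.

Action: Postpone the decision, because this comparison could hide protection. Late reflow in this model can raise untreated infarcts to about 1.5 times the permanent volume, even though release at 2 to 4 hours matches it. A drug that cancels the excess would look inactive.

Run drug and vehicle groups, both visibly reopened at 6 hours, alongside a permanent group. Measure all at 24 hours after onset. Decide from drug versus reopened vehicle. Laboratories disagree about the excess, so check yours by comparing reopened vehicle with permanent occlusion.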